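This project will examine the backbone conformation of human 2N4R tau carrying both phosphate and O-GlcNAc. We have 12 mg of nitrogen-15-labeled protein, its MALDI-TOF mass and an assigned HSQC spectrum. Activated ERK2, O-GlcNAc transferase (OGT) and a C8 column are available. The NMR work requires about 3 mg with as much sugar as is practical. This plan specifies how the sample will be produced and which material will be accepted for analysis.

We will glycosylate first and fractionate on C8 while the tau is still unphosphorylated. Each fraction's mean GlcNAc count will be its mass gain over our labeled starting protein divided by 203 Da. Sugar-rich fractions will be accepted, and poor ones will undergo glycosylation and fractionation again. Only the combined enriched pool will receive ERK2.

Starting with ERK2 would improve glycosylation only about 1.4-fold and would forfeit enrichment, probably because mixed phosphoforms obscure the sugar's retention shift. Finishing with ERK2 costs little, since the sugar barely changes total phosphate incorporation.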